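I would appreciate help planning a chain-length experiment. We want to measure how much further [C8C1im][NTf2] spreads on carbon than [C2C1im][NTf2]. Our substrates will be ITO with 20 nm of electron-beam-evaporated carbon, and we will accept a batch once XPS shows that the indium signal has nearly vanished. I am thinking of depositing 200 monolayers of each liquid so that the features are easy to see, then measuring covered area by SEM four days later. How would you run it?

Start both liquids at 100 monolayers, and verify the carbon after dosing before you measure any spreading.

Your XPS test establishes coverage only before the liquid arrives. At 200 monolayers on this coating, [C2C1im][NTf2] leaves ITO uncovered, while [C8C1im][NTf2] stays continuous but can develop pinholes containing nanodroplets. An apparent chain-length effect could therefore include a difference in the underlying surface. The evidence consists of SEM images without quantification, and the cause has not been determined.

1. For each liquid, prepare a coated sample and a bare ITO sample at 100 monolayers. Keep the dose matched, since it changes droplet formation by itself.
2. Take another coated sample through identical handling and four days of storage without any liquid.
3. Examine gaps, pinholes and coating edges by high-magnification SEM. Look for the texture seen on the dosed bare ITO, and for small droplets inside the gaps.
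4. Confirm suspect areas by AFM step heights or by an increased indium XPS signal. Appearance cannot identify ITO chemically, and liquid can mask indium, so a weak signal does not clear a sample.
5. If the dosed and undosed coatings both have openings, correct the coating or its handling. If only a dosed coating has them, reduce the dose for both liquids and image again.
6. Leave edges and damaged regions out of the area measurements.

Is dropping to 100 monolayers sure to work? No. It is a workable starting point for these two liquids on 20 nm of carbon, but your batch still needs inspecting, and SEM cannot see the coating beneath the liquid. Expect the octyl liquid to spread completely at that dose.

If neither the dosed nor the undosed coatings show openings, make your chain-length comparison at 100 monolayers.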